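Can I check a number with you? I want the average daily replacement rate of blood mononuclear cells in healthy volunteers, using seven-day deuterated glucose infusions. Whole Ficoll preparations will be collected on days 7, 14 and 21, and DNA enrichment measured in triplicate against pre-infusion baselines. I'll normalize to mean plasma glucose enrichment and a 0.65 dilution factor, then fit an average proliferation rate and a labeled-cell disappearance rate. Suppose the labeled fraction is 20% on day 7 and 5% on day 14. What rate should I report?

Your readout responds to deuterium in the DNA of whatever cells are in the tube, wherever they divided. A Ficoll preparation contains mostly slow lymphocytes, but also roughly 10–20% monocytes, which come from dividing marrow precursors and mostly circulate for only a day or a few days. Any contaminating granulocytes would add similar short-lived label.

Imagine that no lymphocyte divided at all. Monocytes would be largely labeled by day 7, giving roughly 10–20% overall, and would mostly be replaced by unlabeled cells by day 14. That is close to your result, so monocytes could supply most of the initial signal and its fall.

They also approach saturation during the infusion, after which one labeled monocyte replaces another without changing enrichment. Your model gives a disappearance rate d = ln(20/5)/7 = 0.198 per day, and p = 0.20d/(1 − exp(−7d)) = 0.053 per day. This partly corrects for loss during labeling, but weekly samples cannot resolve a pool turning over in a day or two, and the surviving lymphocytes make its decay look slower. As a rough illustration, 15% monocytes with a residence time of one to two days contribute 7.5–15% replacement per day to the whole preparation, with almost identical readings at either speed. That is a substantial error, and day 21 will mainly reveal the slow tail, probably above the 1.25% your fit predicts.

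I wouldn't report a true average replacement rate from these data. You can quote 5.3% per day only as an apparent, model-dependent value that probably underestimates total replacement and greatly overstates lymphocyte turnover. Sort monocytes and lymphocytes, keep the seven-day protocol for lymphocytes, and measure monocytes with a short pulse and daily or more frequent sampling, allowing for marrow delay. Then weight the rates by each population's measured abundance.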